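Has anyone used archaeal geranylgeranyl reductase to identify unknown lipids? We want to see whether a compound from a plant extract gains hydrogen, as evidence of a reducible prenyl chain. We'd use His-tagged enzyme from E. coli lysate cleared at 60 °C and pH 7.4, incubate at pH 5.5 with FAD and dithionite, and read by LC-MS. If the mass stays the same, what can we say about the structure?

Best answer: Very little. You are reading meaning into a reagent's failure to act, after moving it out of the only buffer in which you know it dissolves. Proteins can separate from solution during such a move, and then everything you test looks unreactive.

Your reagent is cleared near neutrality and used in acid. With this reductase, most of a heat-enriched preparation precipitates at pH 5.5, although the evidence is limited and nobody has established why. You could dismiss a prenyl chain that is really there.

Getting through 60 °C doesn't qualify the enzyme for an acidic reaction, so replace that step with a quick cobalt or nickel purification. Elute at pH 7.4 and add 100 mM succinate, pH 5.5, only when you mix the reactions. Even then, a negative will mean only that this enzyme doesn't accept the compound. To support that much, include a known substrate, and spin down a fully incubated aliquot to confirm by SDS-PAGE that the enzyme remains in the supernatant.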